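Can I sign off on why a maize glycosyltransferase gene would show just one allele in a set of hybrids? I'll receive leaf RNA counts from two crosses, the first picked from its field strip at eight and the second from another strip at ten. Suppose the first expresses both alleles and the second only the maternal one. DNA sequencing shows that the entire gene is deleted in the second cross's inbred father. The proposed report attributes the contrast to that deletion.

Two crosses picked at different hours from different strips would normally stop me. Allelic ratios at hundreds of genes vary with picking order in hybrid maize leaves from the field. If both crosses carried two copies and merely expressed them in different proportions, I'd call the comparison confounded and ask for interleaved sampling with order in the model.

But the second father has no copy to pass on. His offspring can't transcribe a paternal allele at eight, at ten, or anywhere in the field. Whatever lies behind order effects, it can't change that, so resampling would add nothing to this conclusion.

That leaves my routine checks. I'll confirm the sample identities, see that the deletion coordinates cover the gene model used for counting, and make sure that the reads map uniquely to it. I'll also keep the claim to this gene's missing allele, since ratio differences elsewhere in the genome don't share its protection.

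With those checks done, I'll sign the report as proposed: the second cross expresses only the maternal allele because the paternal copy is absent.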